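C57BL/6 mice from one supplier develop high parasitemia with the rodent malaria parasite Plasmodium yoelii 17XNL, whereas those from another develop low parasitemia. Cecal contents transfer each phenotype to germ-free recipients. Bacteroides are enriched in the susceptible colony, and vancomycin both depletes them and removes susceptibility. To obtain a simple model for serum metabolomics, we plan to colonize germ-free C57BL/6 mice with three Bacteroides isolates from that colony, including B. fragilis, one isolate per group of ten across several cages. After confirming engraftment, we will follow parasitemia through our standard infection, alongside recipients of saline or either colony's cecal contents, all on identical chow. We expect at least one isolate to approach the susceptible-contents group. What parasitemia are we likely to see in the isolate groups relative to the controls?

The cecal transfers show that a whole community is sufficient to transmit susceptibility. Enrichment and the vancomycin result implicate Bacteroides, but vancomycin also removes many Gram-positive anaerobes. Even if Bacteroides are necessary, neither observation shows that one isolate can act alone.

Numbers are unlikely to be limiting. Without competitors, Bacteroides should reach roughly 10¹⁰ cells per gram of contents within days, matching or exceeding their abundance in the donor colony. Engraftment will be confirmed, chow is identical, and ten mice across several cages should reveal an effect as large as the difference between colonies.

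The larger shortfall is in function. One strain replaces a community of a hundred or more species. It can degrade glycans and release acetate, propionate and succinate, but there will be no partners to make butyrate, complete secondary bile acid formation or supply substrates. Competition also determines which nutrients Bacteroides use and which products they make. Extra cells cannot compensate for a missing reaction, and a single strain only partly matures the germ-free immune system.

A direct effect remains possible, for example through a B. fragilis capsular polysaccharide, but nothing stated points to such a mechanism. The isolate groups should therefore be expected to stay near the germ-free baseline.

That baseline has not been given. If resistance required protective bacteria, saline recipients could have high parasitemia, and similarly high isolate groups would show no Bacteroides effect. However, the loss of susceptibility after antibiotic depletion fits more simply with the susceptible community adding something harmful. This favors a fairly low baseline, although expansion of protective organisms under vancomycin is not excluded.

The likeliest result is that all three isolate groups, including B. fragilis, will engraft well yet show parasitemia close to saline recipients, probably toward the resistant-contents group and well below the susceptible-contents group. The metabolomics should therefore be planned around recipients of the two cecal communities, with the isolate experiment treated as a test of sufficiency that will probably be negative.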